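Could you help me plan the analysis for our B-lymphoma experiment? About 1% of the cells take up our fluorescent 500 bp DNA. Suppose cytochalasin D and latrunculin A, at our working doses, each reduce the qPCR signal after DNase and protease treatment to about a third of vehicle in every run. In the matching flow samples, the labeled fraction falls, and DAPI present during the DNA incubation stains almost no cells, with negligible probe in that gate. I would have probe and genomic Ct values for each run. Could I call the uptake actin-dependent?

Yes, those results would support the usual reading.

Inhibitor experiments in cells with rare uptake become misleading when a drug adds enough signal to rival normal uptake, which can conceal even a complete block. Your description already covers that concern at these doses. DAPI-positive cells contribute negligible probe, fewer cells are labeled, and the stripped signal falls in every run. You can go straight to the analysis.

1. Average the technical replicates for each target in each sample. Use the independent runs as your biological replicates.

2. Calculate ΔCt by subtracting the genomic Ct from the probe Ct. This adjusts for differences in how much cellular DNA was recovered after digestion and washing.

3. Within each run, subtract the matched vehicle ΔCt from the drug ΔCt to obtain ΔΔCt. Do this separately for the two inhibitors.

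4. Find the mean ΔΔCt and its confidence interval across runs. Convert the mean and both limits to relative signal with 2^(−ΔΔCt), or use your usual efficiency-corrected equivalent.

5. Express inhibition as 100 × (1 − relative signal). A ΔΔCt of about 1.6 corresponds to a third of the signal remaining, or roughly two-thirds inhibition.

6. Plot the individual runs, with the percentages of labeled cells in a neighboring panel. The qPCR shows how much DNA the population retains, while the counts show how many cells take part. Put the doses and your existing DAPI readings in the legend.

The two drugs disrupt actin in different ways, as cytochalasin D caps filament ends and latrunculin A sequesters monomers. Their reproducible agreement is the evidence your claim needs. With the results you describe, report that DNA uptake in these cells is actin-dependent and falls by about two-thirds at the doses used.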